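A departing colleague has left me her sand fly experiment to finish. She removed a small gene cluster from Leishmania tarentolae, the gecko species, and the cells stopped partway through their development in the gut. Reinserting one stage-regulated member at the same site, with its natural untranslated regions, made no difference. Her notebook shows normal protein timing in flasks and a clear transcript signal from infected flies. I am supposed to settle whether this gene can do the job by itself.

Leishmania controls protein abundance mainly after transcription, and that control can depend on surroundings and genomic context. Her construct could therefore work in flasks and be transcribed in flies while leaving no detectable protein there. The evidence for such failures is narrow, so I need to look directly.

I will feed flies on wild type, the deletion, her add-back and a line carrying the entire cluster in its original arrangement. I will dissect when the protein normally appears, including a day before development diverges if expression begins that early. Then I will immunostain the gut cells, imaging cultured add-back cells with the same settings. Sugar medium would not answer this question.

Gut-derived deletion cells will define background. After assigning stages by shape, I will compare intensity, location and the proportion stained within each stage.

If the cluster rescues and her line stains comparably, the gene alone is insufficient. If normally positive stages are dark, I will suspect the construct. If those stages never form, missing protein could explain the stall or merely reflect it. Either dark result leaves sufficiency open.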